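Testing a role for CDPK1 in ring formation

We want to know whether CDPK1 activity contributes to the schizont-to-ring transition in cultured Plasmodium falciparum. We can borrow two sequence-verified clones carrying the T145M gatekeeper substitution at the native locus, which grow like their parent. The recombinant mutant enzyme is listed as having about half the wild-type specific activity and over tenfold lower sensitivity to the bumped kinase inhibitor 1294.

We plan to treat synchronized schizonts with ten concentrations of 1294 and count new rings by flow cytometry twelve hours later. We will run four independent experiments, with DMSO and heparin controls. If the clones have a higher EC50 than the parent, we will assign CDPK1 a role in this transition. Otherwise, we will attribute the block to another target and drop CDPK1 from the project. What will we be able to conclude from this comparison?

A tenfold resistant enzyme need not give you a tenfold resistant parasite, because the mutant starts with half the activity. Suppose ring formation needs 20% of normal CDPK1 activity. With simple inhibition and equal expression, you must inhibit the parent enzyme by 80% but the mutant by only 60%, which gives an EC50 shift of about fourfold. If the requirement is 40%, the shift falls below twofold, even with CDPK1 as the only target. Four experiments should resolve the first case but could miss the second.

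A second target could shrink the shift further. PKG also has a threonine gatekeeper and is essential for egress, so it is a plausible target of 1294 within your twelve hours. If the drug blocks PKG at one concentration and needs three times as much to block CDPK1, protecting CDPK1 will barely move the curve, however much it contributes to invasion. DMSO and heparin define your assay window but cannot separate these possibilities.

Normal growth argues against general sickness distorting the comparison, and two verified clones make a stray mutation less worrying. However, those clones have spent weeks, probably twenty or more cycles, living with a weakened kinase. Either half the activity is enough, or they have adapted by leaning on other signaling, possibly through PKG. Both clones could have adapted in the same way, leaving them as sensitive as the parent or even more so.

The two outcomes therefore carry unequal weight. A reproducible increase in both clones would be good evidence that CDPK1 inhibition contributes to the block, somewhere between schizont maturation and early ring survival. An unchanged or lower EC50 would show only that T145M does not protect against 1294. I am confident that this would not exclude a role for CDPK1, though I can't predict which result you will get.

Run the comparison, but remove the rule that drops CDPK1. If you see no protection, base that decision on conditional depletion of CDPK1 within a single cycle, which leaves little time for adaptation.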